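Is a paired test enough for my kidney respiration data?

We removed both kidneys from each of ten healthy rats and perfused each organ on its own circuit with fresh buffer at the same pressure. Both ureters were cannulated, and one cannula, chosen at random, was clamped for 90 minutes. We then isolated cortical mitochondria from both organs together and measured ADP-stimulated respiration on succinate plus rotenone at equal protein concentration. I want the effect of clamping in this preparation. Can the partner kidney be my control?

Yes, subtract the freely draining kidney's rate from the clamped kidney's rate for each rat, and analyse those ten differences. Report their mean with a 95% confidence interval, which is mean ± 2.262 × SD/√10, using the standard deviation of the differences. A paired t test is the matching test. Average any technical replicates first, and plot the differences to check for strong skew or outliers.

The partner kidney becomes a doubtful control when one ureter is obstructed in a living animal. There it takes on extra filtration and receives circulating signals from the injury, and after two weeks its mitochondria can be substantially impaired as well. Comparing sides then cancels the shared damage, so sham-operated animals are needed.

Your kidneys were on separate circuits before the clamp went on. Nothing released by the clamped organ could reach its partner, and no filtration load could shift between them. The partner underwent the same removal, cannulation and perfusion, so it is the right control, and you need no additional animals. Describe the result as the effect of 90 minutes of obstruction in the isolated perfused kidney.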